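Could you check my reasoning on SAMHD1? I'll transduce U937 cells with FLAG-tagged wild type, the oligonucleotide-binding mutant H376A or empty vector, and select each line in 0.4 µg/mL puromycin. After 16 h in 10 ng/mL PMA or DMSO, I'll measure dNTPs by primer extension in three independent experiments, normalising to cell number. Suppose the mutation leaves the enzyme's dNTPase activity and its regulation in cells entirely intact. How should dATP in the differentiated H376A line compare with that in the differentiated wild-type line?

Your comparison relies on the cells having little SAMHD1 of their own and on the introduced enzyme being able to draw the pool down. U937 cells suit this well. They express very little endogenous SAMHD1, and PMA takes them out of cycle and reduces dNTP synthesis, so the introduced enzyme has a large effect. Primer extension also suits this material, since it is sensitive enough for the small pools in nondividing myeloid cells.

The main risk is that separately selected lines express different amounts of protein. Puromycin selects for enough resistance to survive, which doesn't guarantee equal SAMHD1. However, pools made with the same vector and selection average over many integration sites, and your premise gives no reason to expect a defective protein. Depletion also tends to level off as dNTPs fall, because the enzyme loses both substrate and allosteric activator. A modest expression difference should therefore move dATP only a little compared with the gap from empty vector. It would probably take a severalfold shortfall to make the mutant look substantially impaired, and a FLAG blot of the PMA-treated cells would reveal that.

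I also considered whether 16 hours is long enough, since differentiation may still be incomplete. That could limit the depth of depletion, but both lines get the same treatment and, by your assumption, regulate the enzyme identically. It would not separate them, and normalising to cell number is reasonable for cells in the same state.

You should expect dATP in the differentiated H376A line to be about the same as in the differentiated wild-type line, with both well below the differentiated empty-vector control, probably by severalfold or more. Differences from empty vector should be smaller in the cycling DMSO-treated cells. Losing oligonucleotide binding alone gives no reason for dATP to rise when dNTPase activity and its regulation are intact.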